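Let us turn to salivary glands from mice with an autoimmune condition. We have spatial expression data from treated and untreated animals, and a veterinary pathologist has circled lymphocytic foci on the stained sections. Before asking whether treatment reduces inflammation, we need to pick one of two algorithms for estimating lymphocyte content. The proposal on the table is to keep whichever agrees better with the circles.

Think about what uncircled tissue tells you. Nobody drew there, and that is all you know. Even an expert can pass over an entire dense focus, so the algorithm that finds it may lose for being right.

Before calling that tissue negative, get the disagreements read again. From both algorithms, collect uncircled spots whose estimates exceed the slide's third quartile by more than 1.5 interquartile ranges. Mix in as many random other spots, along with circled ones. Hand shuffled, spot-sized pictures to another pathologist, concealing their groups and predictions, and ask for infiltration grades from one to three.

Why two controls? Random spots show you background, and circled spots show you recognized disease. If your candidates beat background in a one-sided rank-sum test and look like the circled spots, suspect missing foci. If they look like background, suspect the algorithms.

Then see whether your winner survives correcting the reviewed spots and, separately, dropping the disputed ones. If it doesn't, you have no winner yet. And remember that foci missed by both algorithms can still escape you.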